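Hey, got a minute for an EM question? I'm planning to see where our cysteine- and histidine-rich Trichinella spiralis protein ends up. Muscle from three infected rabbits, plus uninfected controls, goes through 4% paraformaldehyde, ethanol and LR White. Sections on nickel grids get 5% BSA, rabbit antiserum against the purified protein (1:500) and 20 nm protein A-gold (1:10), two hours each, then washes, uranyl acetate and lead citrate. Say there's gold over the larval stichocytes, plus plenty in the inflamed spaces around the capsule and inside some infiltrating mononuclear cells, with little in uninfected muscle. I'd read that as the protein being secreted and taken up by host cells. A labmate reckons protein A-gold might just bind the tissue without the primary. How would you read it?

General stickiness to resin or fixed muscle seems unlikely, given the BSA block and nearly clean uninfected sections. But your tissue is rabbit, and protein A binds rabbit IgG strongly, whether it came from your antiserum or the animal itself. Formaldehyde and LR White can preserve that binding. Inflamed spaces are rich in leaked IgG, macrophages take it up, and plasma cells make it. Those are just the places you're seeing gold, and uninfected muscle has far less IgG, so it can't control for this.

Run adjacent infected sections without primary and with preimmune serum. I'd expect gold to persist in the exudate and some mononuclear cells. To look for real antigen there, use affinity-purified primary coupled directly to gold, avoiding both protein A and anti-rabbit secondaries.

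The stichocyte label is probably real, since host IgG has little access to those cells. But your labmate could well be right about the rest, so you can't yet read it as secretion or uptake.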